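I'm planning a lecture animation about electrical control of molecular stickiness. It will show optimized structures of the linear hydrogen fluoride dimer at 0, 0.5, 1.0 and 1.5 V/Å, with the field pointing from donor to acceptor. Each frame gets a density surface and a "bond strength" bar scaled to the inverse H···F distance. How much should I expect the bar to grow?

**Best answer:** Your bar converts how close two objects sit into how hard they are to part. Spacing is set by where attractive and repulsive forces balance, though, and the energy needed to escape can change considerably while that balance point barely moves.

For this dimer, the gap plateaus up to around 2 V/Å, even as polarization strengthens binding above 0.5 V/Å. Expect an almost motionless bar, and an audience that concludes the field does nothing.

Drive the bar with the binding energy. For each frame, optimize a single HF aligned in that frame's field, double its energy, and subtract the dimer's, preferably using extrapolated CCSD(T) values. That bar should grow clearly in the last two frames. For supporting evidence, show the donor stretch sliding red beside that of a lone HF. It can slide at 0.5 V/Å with little change in binding, so let energy alone set the bar's height.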